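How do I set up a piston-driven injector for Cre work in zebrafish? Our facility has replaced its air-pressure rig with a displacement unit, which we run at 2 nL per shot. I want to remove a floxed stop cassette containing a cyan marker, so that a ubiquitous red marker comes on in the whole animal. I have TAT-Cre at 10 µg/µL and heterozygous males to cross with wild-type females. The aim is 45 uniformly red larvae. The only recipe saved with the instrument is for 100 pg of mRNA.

The embryo needs about 1 ng of this protein, whichever instrument delivers it. Do not reuse the saved recipe, because 100 pg gives no detectable switching. The likely explanation is that mRNA is translated over and over, while a shot of protein is all the enzyme the embryo will ever have.

1. Work out the concentration. Dose in ng divided by volume in nL gives µg/µL, so 1 ng in 2 nL requires 0.5 µg/µL. Confirm your shot volume by measuring a drop in oil. If in doubt, move towards 2 ng, since a twofold shortfall makes most larvae mosaic.

2. On the morning of injection, add 1 µL of stock to 19 µL of ultrapure water and keep it on ice.

3. Plan the numbers. Divide the larvae wanted by the product of the healthy fraction and the fully converted fraction. That product is around two thirds, so you need about 70 carriers, and 90 leaves a margin. With heterozygous fathers, inject 180 eggs.

4. Place the shot inside the cell at the one-cell stage. Filling the space under the chorion does not work, despite the cell-penetrating tag.

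5. Set aside uninjected siblings and others given 2 nL without enzyme.

6. Score at four days. Require even red and no cyan, because red alone does not exclude a mosaic.

7. Adjust as needed. Double the dose if larvae are healthy but mostly mosaic, and lower it if deaths and malformations clearly exceed those in the controls. At 10 ng, conversion is essentially complete, but expect to lose about half the embryos.

These amounts rest on limited experience with one preparation and one reporter, and the point between 1 and 10 ng where toxicity starts is unknown. To check your own materials, compare 0.5, 1, 2 and 5 ng and keep whichever gives the most healthy, fully red larvae per carrier injected.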